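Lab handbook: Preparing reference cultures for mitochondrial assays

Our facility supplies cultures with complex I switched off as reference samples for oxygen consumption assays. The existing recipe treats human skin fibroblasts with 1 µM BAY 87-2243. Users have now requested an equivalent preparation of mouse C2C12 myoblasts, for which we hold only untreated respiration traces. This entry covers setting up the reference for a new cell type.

1. Titrate afresh, reaching at least 20 µM. This compound's requirement can rise about twentyfold between models, whereas EVP 4593's appears steadier. That guidance comes from few cancer lines, so myoblasts need checking.
2. Uncouple with optimized FCCP and subtract the rotenone/antimycin rate. Basal readings can conceal remaining capacity.
3. Adopt the lowest dose leaving almost none of the vehicle's corrected maximum. Any excess only adds risk.
4. Verify that it spares the growth of matched complex I knockouts over 72 hours with pyruvate and uridine. Concentration alone cannot tell you whether a drug acts off-target.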